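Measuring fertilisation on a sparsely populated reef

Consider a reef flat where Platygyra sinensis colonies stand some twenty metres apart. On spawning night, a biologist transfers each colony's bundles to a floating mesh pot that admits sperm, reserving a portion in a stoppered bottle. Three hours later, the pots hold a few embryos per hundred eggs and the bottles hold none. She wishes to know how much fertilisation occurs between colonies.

Every one of these embryos could be selfed, since bundles contain the parent's sperm. Negative bottles do not rule this out, and subtracting them corrects nothing. Selfing may also appear hours late, although observations are few, so score again at six hours.

Only offspring genotypes establish the sperm source. Compare larvae with adults at several hundred SNPs, treating the mother as a possible father. Outcrossed larvae carry alleles she lacks. Multiply their proportion by total fertilisation. Without genotypes, report the total as a ceiling on outcrossing that may consist entirely of selfing.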